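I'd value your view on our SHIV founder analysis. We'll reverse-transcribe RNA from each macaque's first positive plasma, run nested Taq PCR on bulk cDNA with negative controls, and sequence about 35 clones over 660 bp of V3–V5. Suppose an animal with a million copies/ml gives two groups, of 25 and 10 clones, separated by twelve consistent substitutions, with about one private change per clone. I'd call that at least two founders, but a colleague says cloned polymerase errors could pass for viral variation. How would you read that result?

Cloning does preserve whatever mistakes were in the individual molecule, so let me work out how many to expect. Taq makes roughly 2 to 10 errors per 100,000 bases per doubling. Over 660 bp and perhaps 30 effective doublings, that is roughly 0.4 to 2 changes per clone, with a little more from reverse transcription. Your one private change per clone fits comfortably, so much of that scatter could be artefact, and I wouldn't use it to estimate diversity within a lineage or to date infection.

Could the same process produce the two groups, though? Errors fall largely independently on different molecules. An early one can be inherited by many clones if there were very few starting templates, but that would give one or perhaps two shared changes. Here, one lineage would need to pick up twelve in the first few cycles, leave no intermediates, and then drop back to about one for the rest of the reaction. That isn't credible. Besides, at a million copies/ml, an ordinary extraction should put hundreds to thousands of templates into the PCR, so even a first-cycle error would be a tiny share of the product, nowhere near 10 of 35 clones.

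What about template switching? It can make mosaics of variants already present, but that would blur your groups, and it can't create the twelve differences. Could the virus have diverged within the animal? Twelve sites in 660 is about 1.8%, far more than one founder would accumulate in the week or two before a typical first positive sample.

The 25:10 split is only a rough guide to abundance, and 35 clones could miss a rare lineage or founders identical over this region, which your wording already allows for. I'd read it as you do: this animal was infected by at least two founder viruses.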